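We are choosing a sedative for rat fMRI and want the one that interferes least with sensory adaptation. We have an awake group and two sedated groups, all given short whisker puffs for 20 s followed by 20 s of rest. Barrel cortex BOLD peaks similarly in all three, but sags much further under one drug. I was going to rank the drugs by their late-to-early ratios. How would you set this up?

Before ranking them, measure how far the signal falls below baseline once the puffs stop. Every puff produces a rise and then an undershoot. These negative tails pile up beneath later responses while mostly sparing the first peak, so a drug that merely deepens them lowers your ratio without changing adaptation.

1. Convert each trace to percent change from the 4 s before onset, confirming that it has recovered by then.
2. Extract each rat's transient, sustained, and offset means. Start from 4–6, 12–20, and 26–30 s after onset, and adjust on the trace pooled across groups, since rodent responses are usually faster.
3. Compare groups on all three and on sustained minus transient.
4. Compare plateaus again among rats with similar offsets, and fit sustained ~ group + transient + offset.

A drug effect on adaptation gains support if the gap remains while confidence intervals show comparable transients and offsets. Otherwise, leave the ranking open, because adjustment can also hide a real effect. Evidence for this approach is limited, so simulate your puff train without adaptation and see whether changing only the undershoot reproduces the sag.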